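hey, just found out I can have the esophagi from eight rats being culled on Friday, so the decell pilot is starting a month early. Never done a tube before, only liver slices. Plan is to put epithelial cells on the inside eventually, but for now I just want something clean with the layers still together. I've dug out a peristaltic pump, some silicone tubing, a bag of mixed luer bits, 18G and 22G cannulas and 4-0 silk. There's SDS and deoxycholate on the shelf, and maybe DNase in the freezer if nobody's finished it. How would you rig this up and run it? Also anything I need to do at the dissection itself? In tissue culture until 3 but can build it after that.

I'd perfuse deoxycholate slowly through the lumen with the far end open, since pressure can separate mucosa from muscle. Save the SDS, which is harder on the basement membrane your epithelial cells will need.

At dissection, take the whole length promptly, from larynx to a small cuff of stomach. Snip it away from the trachea without pulling, handle only the ends, mark the top with silk and flush gently with cold PBS. Run two first and freeze six in PBS at minus 80.

1. Today, connect reservoir, pump, bubble trap and a blunt 18G cannula. Add a T with an open vertical tube reaching 15 cm above the tissue as a pressure overflow, over a tray. Calibrate to 0.5 mL/min, and find or order that DNase.
2. On Friday, prime the line and tie the cannula into the top with two silk ties. Trim off the stomach and submerge the esophagus, unstretched, in whichever solution you're perfusing. Give each its own pump channel or run them in turn.
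3. Perfuse deionized water overnight in the cold.
4. Run 4% deoxycholate in water for four hours at room temperature, since it can gel when cold.
5. Rinse with water, then PBS, for an hour each.
6. Recirculate DNase I at about 100 U/mL in buffer containing magnesium and calcium for three hours at room temperature.
7. Wash in cold PBS with antibiotics for 48 hours, changing it several times.

Compare a middle ring with untreated tissue by H&E and DAPI. You want attached layers, no nuclei and ideally under 50 ng DNA per mg dry weight. Rat esophagus is keratinized, so watch for a shed sleeve of lining plugging the outlet.

If nuclei remain, repeat the cycle, then try 0.1% SDS for two hours if needed. If the layers separate or the rig misbehaves, rock 2 cm lengths in the same solutions, flushing gently at each change.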